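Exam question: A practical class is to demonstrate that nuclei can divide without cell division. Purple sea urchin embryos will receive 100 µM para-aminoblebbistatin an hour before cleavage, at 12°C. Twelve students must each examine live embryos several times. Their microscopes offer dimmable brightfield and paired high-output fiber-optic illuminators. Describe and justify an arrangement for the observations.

Model answer: Repeated viewing adds up to a large dose of light, delivered to material that must remain inhibited throughout. Since light can change chemicals as well as reveal specimens, early observers may alter what later ones see. If the myosin inhibitor fails here, later students will find two cells with one nucleus each, and conclude that the two kinds of division are inseparable.

This particular block can be lifted by 5–7 minutes of intense fiber-optic light, without washout and despite the drug's advertised photostability. Inactivation is the probable reason.

The stock should therefore stay in a dark incubator, while the class follows timing in solvent-treated siblings. For each observation, a student takes a fresh 200–300 µL, examines it briefly in dim brightfield with the fiber optics off, and discards it. Sampling continues until two nuclei appear within single cells.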